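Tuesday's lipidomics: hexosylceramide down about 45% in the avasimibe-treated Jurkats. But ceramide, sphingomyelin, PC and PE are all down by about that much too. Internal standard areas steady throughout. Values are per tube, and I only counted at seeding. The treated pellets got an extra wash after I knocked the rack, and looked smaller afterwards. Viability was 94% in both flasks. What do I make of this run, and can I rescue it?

This looks like cell loss during the extra wash, with no evidence so far of a selective hexosylceramide change. All five classes fell together, the pellets were smaller, and steady internal standards argue against an extraction or instrument problem. Slower growth with avasimibe could also contribute, since 94% viability says little about cell number.

You can rescue the run as a comparison of composition. Divide each sample's standard-corrected hexosylceramide by its PC, or by summed phospholipids, and check the hexosylceramide-to-ceramide ratio and individual species. Those ratios should fall if avasimibe is suppressing glucosylceramide synthase, as it can in activated primary CD4 cells. On your numbers, they will probably be about unchanged. If you kept the extraction's protein residue or an aliquot taken after the last wash, a BCA assay gives you an independent denominator. Seeding counts can't do that, and lipid ratios alone would hide a true uniform fall per cell.

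If you need per-cell amounts, repeat with identical washes, counting both at harvest and from the final suspension to separate slower growth from handling loss. Extract equal numbers, say 2 million cells, from at least three independent cultures, and save an aliquot for protein. Include cholesteryl esters and free cholesterol if you can, because a fall in their ratio would show that the drug worked and make an unchanged hexosylceramide result meaningful.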